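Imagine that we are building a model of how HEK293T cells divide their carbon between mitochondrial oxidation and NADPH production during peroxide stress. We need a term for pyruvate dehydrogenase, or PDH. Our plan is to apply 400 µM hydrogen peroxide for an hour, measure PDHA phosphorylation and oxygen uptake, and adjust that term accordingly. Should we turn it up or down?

Answer quickly and you may put the wrong sign in your model. You see less inhibitory phosphate, you see faster respiration, and you turn PDH up. Yet peroxide can produce both changes in these cells while inhibiting the enzyme. It reversibly oxidizes three cysteines on the DLAT subunit, and your phospho-antibody cannot see that. The extra respiration seems to run on glutamine, though that idea depends on a single inhibitor.

Now, this experiment doesn't come out alike in every laboratory, so you must try it at your own bench. Take the same treated and untreated samples that you blot, and lyse their mitochondria. Add 0.2 mM GNE-140 to silence lactate dehydrogenase. Then watch NADH appear with and without pyruvate. The difference in slopes is your PDH activity. Remember that this is a lysate, so you can't enter the number as flux through a living cell.

Did activity move opposite to phosphorylation? Then the blot gives you the direction. Did it fall with phosphorylation down or level? Then test DLAT for oxidation, and set your capacity term from the measured activity.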